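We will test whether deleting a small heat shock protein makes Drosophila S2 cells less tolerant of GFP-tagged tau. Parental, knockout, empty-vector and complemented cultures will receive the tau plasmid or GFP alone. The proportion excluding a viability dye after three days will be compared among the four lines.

A tag-only plasmid kills SerpinB2-knockout mouse fibroblasts carrying an empty GFP vector, so dividing by it masks shared toxicity and its rescue. To learn whether our insect cultures have the same problem, we will first compare GFP with reagent-only wells in all four lines on day three. We will include suspended cells and require similar transfection efficiencies, high enough to reveal killing. If GFP is harmless throughout, it will remain the denominator. Otherwise, we will divide both tau and GFP viability by each line's reagent-only viability and report both.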